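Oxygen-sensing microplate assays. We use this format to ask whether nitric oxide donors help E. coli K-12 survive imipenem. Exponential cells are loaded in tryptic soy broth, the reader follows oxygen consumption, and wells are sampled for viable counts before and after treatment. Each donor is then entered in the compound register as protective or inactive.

Before entering "inactive":

1. Rerun identical doses on cells grown and treated in minimal salts with 0.4% glucose. Broth-fed cells apparently retain the proton motive force that killing needs, even when oxygen uptake falls.
2. Add nonlethal CCCP wells (about 50 µM), with and without imipenem, to show that protection is detectable.
3. Read membrane potential after 15 minutes of NO with 1 µM DiSC3(5). Compare the fluorescence rise with untreated and depolarized references, because partial depolarization may barely protect.
4. Register each medium separately, since their verdicts can differ.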